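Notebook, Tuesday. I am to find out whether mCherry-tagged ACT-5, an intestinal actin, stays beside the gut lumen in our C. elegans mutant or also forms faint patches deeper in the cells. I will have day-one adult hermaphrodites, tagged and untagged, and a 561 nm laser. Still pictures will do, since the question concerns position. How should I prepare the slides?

Live, I could mistake naturally fluorescent gut granules for patches. Brief fixation in 95°C water removes most of that background in day-one adult hermaphrodites. Tagged ACT-5 stays put, though it can dim, and the lumen rounds, so I mustn't blame either change on the mutation.

I'll photograph tagged and untagged worms, live and fixed, at identical settings. I have no proven timing, so I'll start with a few seconds to a minute and prompt cooling. If the actin pattern breaks up, I'll image live. If it holds against a darker gut, I'll score position in fixed worms.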